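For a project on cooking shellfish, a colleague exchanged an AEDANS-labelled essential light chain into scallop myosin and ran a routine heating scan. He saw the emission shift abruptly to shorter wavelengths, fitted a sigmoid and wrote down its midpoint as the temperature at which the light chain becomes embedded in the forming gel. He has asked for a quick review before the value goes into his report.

The fit may be sound, but the chain could be leaving the myosin. This dye can be bluer on a detached light chain than on an attached one, so colour alone cannot show embedding. He should compare the isolated labelled chain with labelled myosin before heating, then put the isolated chain through the same scan. An already bluer chain with no transition of its own points to release as the regulatory domain melts. Indistinguishable starting spectra would require another cause. The precedent is narrow, so the scallop protein must be measured directly.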